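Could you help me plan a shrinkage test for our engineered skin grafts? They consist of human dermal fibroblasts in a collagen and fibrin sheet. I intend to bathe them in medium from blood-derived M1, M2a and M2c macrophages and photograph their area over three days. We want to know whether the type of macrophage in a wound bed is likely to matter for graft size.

Build the test around two harvests. Take one after 24 hours of polarisation, then wash, refeed without stimuli and take another at 48 hours. In anchored collagen gels given medium from a monocytic cell line, the first harvest distinguishes the subsets and the second does not clearly do so. Your cells and scaffold may differ, but using only the conventional second harvest risks a false assurance that macrophage type is irrelevant.

Alongside these, give grafts plain medium and each stimulus mixture after a day in cell-free wells. LPS with IFN-γ has its own effect on collagen compaction, and it will be present in your first M1 harvest. Equalise serum too, since it promotes compaction.

Stay with the second harvest if it separates the subsets. If separation appears only in the first, and stimuli alone cannot mimic it, quantify the secreted factors in three batches and test stimulus-free blends at the average concentrations.

Cast enough grafts for ten conditions per donor, and choose your harvest from their 72-hour areas.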